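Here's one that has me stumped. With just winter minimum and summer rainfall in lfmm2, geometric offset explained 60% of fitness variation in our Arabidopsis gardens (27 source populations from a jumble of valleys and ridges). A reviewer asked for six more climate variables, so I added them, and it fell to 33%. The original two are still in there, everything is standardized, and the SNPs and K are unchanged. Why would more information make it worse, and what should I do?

The likeliest cause is fitting correlated variables jointly. With only 27 climates, lfmm2 struggles to divide each SNP's response among eight predictors, and the noisy effects scramble the offsets.

Since your original pair probably captures the drivers, fit one lfmm2 per variable (effect.sizes = TRUE) and bind the effects into a SNPs-by-variables matrix B. For each standardized source-to-garden difference d, the offset is `mean((B %*% d)^2)`. This double-counts shared effects but can predict better. The gain is unproven on real data, so compare models on held-out populations, doing any selection within folds.

If that doesn't help:

1. Add each variable singly to the original pair. One large drop implicates that variable, so check whether the gardens fall outside its source range.
2. Add six random site-level variables, repeating about 100 times. A similar drop suggests that dimensionality alone explains it.
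3. Check variance inflation factors. Above about 5, prune variables or use two or three climate PCs.

If the original pair still wins, keep it and give the reviewer both eight-variable versions as a sensitivity analysis.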